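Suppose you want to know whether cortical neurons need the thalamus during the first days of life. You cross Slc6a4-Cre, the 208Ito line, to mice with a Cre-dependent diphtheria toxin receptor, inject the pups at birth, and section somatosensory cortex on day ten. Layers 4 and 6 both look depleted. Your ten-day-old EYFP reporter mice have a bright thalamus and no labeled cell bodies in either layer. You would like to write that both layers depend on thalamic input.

Those reporter mice are ten days older than the pups you injected. Recombination lasts, but visible fluorescence may not. This line faintly labels layer 6 at birth and loses that label within a week. Because killing takes little receptor, expect to lose roughly half of layer 6, probably directly, although lost thalamic connections may contribute. So image the reporter at birth, and treat every faint population as a possible target. Then stain for death daily, since it can peak around days five to six and promptly subside. These estimates rest on few animals, so check them in your own litters.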